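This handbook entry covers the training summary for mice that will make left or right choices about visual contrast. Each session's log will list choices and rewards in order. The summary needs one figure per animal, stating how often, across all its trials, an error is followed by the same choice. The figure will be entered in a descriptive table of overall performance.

The requested quantity is an overall frequency. Separating trials by engagement matters when repetition is interpreted as a response to errors, but this table needs the total, whatever produces it.

1. Find every error followed by another trial in the same session, because each gives an opportunity to repeat.
2. Count those followed by the same choice, including during inattentive spells, because those belong in the total.
3. Divide repeats by opportunities, and give both counts so readers can see the denominator. Report this pooled fraction as the animal's overall error repetition rate.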